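Anyone sequencing ancient DNA might assume that a good yield means an unharmed sample. Yet enzymes used to clear away unwanted by-products can also cut at the age-related damage that authenticates the DNA, wiping out that hallmark at one end of the fragments.

Makers of cell scaffolds meet a similar surprise. Rinsing acid from polyvinyl alcohol fibers also drains away blended peptides meant to anchor cells, with no visible change. (A prior alkali bath holds them in, by an unexplained route.) In both crafts, routine processing takes more than intended and leaves a convincing remainder.

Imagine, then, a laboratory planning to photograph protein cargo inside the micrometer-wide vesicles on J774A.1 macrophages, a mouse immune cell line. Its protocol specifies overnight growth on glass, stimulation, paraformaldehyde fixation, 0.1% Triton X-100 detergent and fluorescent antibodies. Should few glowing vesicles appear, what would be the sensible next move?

This protocol also treats the whole specimen to achieve one narrow aim, which puts its least durable parts at risk. The detergent admits antibodies but removes vesicles, leaving cells as presentable as the emptied fibers. The laboratory might blame poor secretion or buy another antibody.

It should first cut the detergent drastically. Just 0.004% Triton with 0.01% SDS, another detergent, knocks these vesicles loose. The working recipe is 0.0006% Triton with 0.0015% SDS in phosphate-buffered saline for eight minutes at room temperature, then one gentle rinse. Even so, the pictures may show only about half the vesicles originally there.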